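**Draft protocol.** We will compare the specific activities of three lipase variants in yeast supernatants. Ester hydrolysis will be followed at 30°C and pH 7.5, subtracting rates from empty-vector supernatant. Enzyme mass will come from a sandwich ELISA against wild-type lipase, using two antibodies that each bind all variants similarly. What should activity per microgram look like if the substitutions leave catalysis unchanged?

**Comments.** Host esterases are the obvious concern, but the empty-vector subtraction accounts for them.

The weaker point is the denominator, where several forms are counted by a method calibrated on just one. A selective detector confuses how visible something is with how much is there. In hybrid fruit fly ovaries, early germ cells can go uncounted because they display one parent's version of a marker and the antibody recognises only the other's.

An undercounted lipase would still hydrolyse substrate, so it would look like a superior catalyst. An overcounted one would look impaired. Equal catalysts may thus give unequal results, in an order we cannot predict.

Similar binding by each antibody alone doesn't validate a common standard. The full sandwich can misjudge a variant about fourfold, possibly because capture affects the remote detection epitope, and linear dilution won't reveal it. Please add these steps:

1. Purify a little wild type and each variant from the same yeast process, and measure them by A280.
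2. Run all dilution series on one plate in empty-vector supernatant, fitting four-parameter logistic curves.
3. Check recovery of known additions at about five levels over several days.
4. Calculate each specific activity using mass read from that variant's own curve.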